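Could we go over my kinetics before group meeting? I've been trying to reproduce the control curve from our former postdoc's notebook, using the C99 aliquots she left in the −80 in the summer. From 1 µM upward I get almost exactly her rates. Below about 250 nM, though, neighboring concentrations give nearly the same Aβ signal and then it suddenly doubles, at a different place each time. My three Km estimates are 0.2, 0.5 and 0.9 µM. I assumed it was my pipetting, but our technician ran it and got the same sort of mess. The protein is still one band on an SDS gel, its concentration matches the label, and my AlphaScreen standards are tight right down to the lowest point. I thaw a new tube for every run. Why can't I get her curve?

Most likely it's the stored C99. After time at −80 °C, especially beyond a week, it can stay highly active at saturation yet give shelves and jumps at low concentrations. The probable cause is Aβ aggregating in the reaction, perhaps with C99. Donor and acceptor beads then bind different molecules in one aggregate, inflating the signal most when product is scarce. Synthetic standards don't reproduce this. SDS disperses aggregates and total protein stays the same, so neither check would catch it, and every new tube has the same storage history.

Two other causes are worth considering:

- C99 may be sticking to plastic or losing detergent during dilution. Use low-binding tubes, keep her detergent concentration in every dilution, and add the same volume of substrate buffer to each reaction.
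- The low points may be too close to the reaction background, which standards in clean buffer wouldn't reveal. Run inhibitor blanks and standards in reaction mix, and incubate longer within the linear range if the signal is marginal.

The quickest check is to serially dilute a few low-substrate reactions, matching C99 in the standards because it competes for the N-terminal antibody. If calculated Aβ times dilution factor isn't constant, those readings are unreliable. You can also spin a thawed aliquot at 100,000 g for 30 minutes at 4 °C and compare the supernatant with the input on a gel. Substantial loss supports aggregation, although full recovery doesn't clear the stock.

The deciding experiment is a small fresh prep, kept in detergent, left unconcentrated and assayed immediately beside her stock, both spun and unspun. Use the same enzyme and duplicate twofold dilutions from 2 µM to about 16 nM, and read promptly. If the fresh curve is smooth and her unspun one isn't, the stock is responsible, and I'd purify for each curve, keeping hers for activity checks at saturation. If all are ragged, work on dilution and background. If you can't purify soon, try size exclusion on her stock and use the nonvoid peak immediately, trusting it only if the reactions dilute proportionally. Also check her notebook for how old the C99 was when she used it.

For group meeting, overlay your three curves on hers and say that the maximal rate reproduces but Km isn't yet measurable. Don't average the estimates, since they depend on the unreliable points.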